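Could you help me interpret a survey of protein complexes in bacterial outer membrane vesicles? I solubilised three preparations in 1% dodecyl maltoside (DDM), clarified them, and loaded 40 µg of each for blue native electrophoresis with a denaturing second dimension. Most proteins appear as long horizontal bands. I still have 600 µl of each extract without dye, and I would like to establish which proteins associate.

Patterns like yours arise when a protein spreads along the native lane and then runs at its own subunit size in SDS. Vesicle lipid is a plausible cause, since detergent carries it through clarification. Assigning partners from these gels could miss real associations, so I would proceed as follows.

1. Divide one extract into three 200 µl portions on ice, and leave the first untreated.
2. Bring the others to 2 ml with native sample buffer containing 0.5% DDM. Reduce each to 200 µl in a chilled 100 kDa regenerated cellulose concentrator, trying 3,000 × g initially. This is the key step.
3. Wash the third portion again, this time with 0.1% DDM.
4. Reassay all three, add Coomassie G-250 to a quarter of the nominal detergent concentration, and promptly load matched protein amounts.
5. Adopt the mildest treatment that yields tight, vertically aligned spots. Newly appearing subcomplexes may mean that washing is separating partners.

The approach has only qualitative backing from one species, so let this comparison decide how you handle the other preparations.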